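A membrane biochemist would naturally assume that a "transfer-deficient" mutant of ATG2A lacks only lipid transfer. But this protein also holds membranes together, and limited evidence suggests that such mutants can do that poorly too. Their failure in cells therefore leaves open which activity was needed.

Likewise, the S94A mutant of the gene regulator YAP is used to cut its link with the partner TEAD. It also weakens association with another partner, SRF, so mammary cells can lose responses that don't require TEAD. Each tool is known for one of the several things it disrupts.

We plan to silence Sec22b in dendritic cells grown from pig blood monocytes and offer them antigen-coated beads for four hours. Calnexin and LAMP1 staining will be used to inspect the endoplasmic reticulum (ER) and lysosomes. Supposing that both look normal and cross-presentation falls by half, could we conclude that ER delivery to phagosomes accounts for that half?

Notice that the controls never examine the target's other likely jobs. When functions share equipment, they can be lost together, and the intended one is assigned the entire defect.

| Part | ATG2A | YAP | Pig cells |
|---|---|---|---|
| Intended loss | Transfer | TEAD binding | ER delivery |
| Possible extra loss | Tethering | SRF association | Storage endosomes |
| False comfort | Normal location | Normal expression | Normal stains |

Half could thus be an overestimate. The analogy cannot identify the extra loss. That comes from mouse cells, where a Sec22b hairpin can leave hardly any IRAP/syntaxin 6 storage endosomes while sparing ER and lysosome markers. Removing IRAP is enough to speed phagosome maturation and impair cross-presentation. Evidence for the endosome loss is thin, so treat it as a possibility in pigs.

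Validate antibodies for pig IRAP, syntaxin 6 and Sec22b, then image silenced and control cells identically. Plot both markers against Sec22b in each cell. Flat, normal levels would make this explanation unlikely. If they drop together, report the ER's share as unresolved, and assay maturation and ER delivery separately on isolated phagosomes.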